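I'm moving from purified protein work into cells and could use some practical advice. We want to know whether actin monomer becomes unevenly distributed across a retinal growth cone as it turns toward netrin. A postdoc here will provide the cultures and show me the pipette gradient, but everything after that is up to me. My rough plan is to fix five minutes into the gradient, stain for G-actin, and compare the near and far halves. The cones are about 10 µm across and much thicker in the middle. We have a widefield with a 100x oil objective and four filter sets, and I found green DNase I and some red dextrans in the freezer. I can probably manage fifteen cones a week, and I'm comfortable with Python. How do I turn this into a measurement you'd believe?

I'd believe it if you divided the DNase I signal by a volume marker and compared netrin with vehicle, blind. Otherwise, a thicker near side looks like extra monomer.

1. Check that your dextran is lysine-fixable, or it will wash out. Use 10 kDa, loaded by blastomere injection if these are Xenopus. If loading is impractical, use a fixable red CellTracker at 1 to 5 µM.
2. Confirm that your gradient turns live cones, typically with the pipette 100 µm away at 45 degrees. High laminin can switch netrin attraction to repulsion. Alternate sides and photograph the pipette position, using gridded coverslips to find each cone again.
3. At five minutes, gently add an equal volume of double-strength fixative to reach 4% methanol-free formaldehyde, with your lab's usual sucrose. Fix for 15 minutes, permeabilize in 0.1% Triton for 3, block, and stain with 0.3 µM DNase I for 20. Add far-red phalloidin if your filters allow.
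4. Use constant, unsaturated exposures. Collect flat fields, single-label controls and multicolor bead images, since slight channel misalignment creates false asymmetry.
5. In scikit-image, correct illumination, subtract background, register the channels and mask on dextran. Split the cone along the axon's axis before stimulation.
6. Divide summed DNase I by summed dextran in each half, then take log2(near/far). Summing keeps dim pixels from dominating. Analyze the periphery separately too, since the thick center can hide a local change.
7. Validate with jasplakinolide, which should lower DNase I staining, and two colors of volume marker, which should give a flat ratio.
8. DNase I also labels filament pointed ends and mitochondria, so extract a dozen live sister cones per condition before fixing. Use 3 minutes in 1% Triton, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000 and 10 µM each of phalloidin and taxol, osmotically matched. Monomer and dextran wash out, so divide extracted by unextracted DNase I per region. This residual will probably be highest centrally, but check for near/far differences, which could mimic monomer asymmetry.

Budget a pilot week, then four weeks for about 30 cones per condition and two more for the extracted cones, interleaving all groups. That detects a difference of roughly 0.75 standard deviations, so adjust using your pilot's scatter, and include culture as a blocking factor.

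Cones may barely have turned at five minutes, which is useful because asymmetry then is less likely to be a consequence of shape.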